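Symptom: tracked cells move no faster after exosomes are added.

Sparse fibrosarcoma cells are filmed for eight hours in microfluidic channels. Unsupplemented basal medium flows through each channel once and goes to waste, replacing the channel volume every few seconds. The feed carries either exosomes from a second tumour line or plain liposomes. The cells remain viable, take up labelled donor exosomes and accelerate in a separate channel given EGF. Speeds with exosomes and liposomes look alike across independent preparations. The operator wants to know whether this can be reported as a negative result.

Yes, analyse and report it in the ordinary way. Added exosomes can look falsely inactive when recipients sit among their own vesicles in medium rich in growth factors, because migration may already be saturated. Such cultures call for lowering secretion with a non-toxic dose of GW4869 and testing whether donor exosomes restore movement.

These channels, however, are continuously flushed with unsupplemented medium. Secreted vesicles are carried away, and the feed supplies no growth factors. The EGF response also confirms that the cells have room to speed up. An inhibitor would disturb ceramide metabolism with no accumulated background to remove.

Calculate each cell's speed as path length divided by tracking time, and average within each channel. For each independent run, subtract the liposome mean from the exosome mean. Report the average difference with its confidence interval, counting runs as the replicates. If the interval excludes an increase large enough to matter, conclude that these exosomes did not appreciably raise speed at this dose over eight hours. If it is wide, call the result inconclusive.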